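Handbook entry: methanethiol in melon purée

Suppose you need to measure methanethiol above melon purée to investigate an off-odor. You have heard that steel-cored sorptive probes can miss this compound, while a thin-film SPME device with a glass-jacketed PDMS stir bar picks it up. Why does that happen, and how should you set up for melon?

The cause is unsettled. Steel may encourage oxidation of the thiol to polysulfides, but the samplers also differ in shape, area and possibly coating, so they may just collect and release it differently. In spiked mango purée, probes can miss hundreds of µg/kg, whereas the pair reaches about 5 µg/kg. Findings vary among labs, and melon needs its own check.

1. Prepare melon unspiked and with 10 and 100 µg/kg methanethiol, in triplicate for each sampler. Spike the thiol alone so that newly formed polysulfides stand out.
2. Condition the film and bar under nitrogen at 230 °C for one hour, or three between uses, to clear residues.
3. Seal 3 g with internal standard in each 20 mL vial, and suspend either the pair or a probe above it. Extract for 150 minutes at 40 °C, which gives the pair better signal and precision than 30 °C.
4. Compare recoveries. Should both fail, inspect the standard, matrix, film coating, trap and desorption settings, since the loss may lie there.

Keep the probe if it recovers the thiol without extra polysulfides. Otherwise, adopt the pair once it recovers your spikes.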